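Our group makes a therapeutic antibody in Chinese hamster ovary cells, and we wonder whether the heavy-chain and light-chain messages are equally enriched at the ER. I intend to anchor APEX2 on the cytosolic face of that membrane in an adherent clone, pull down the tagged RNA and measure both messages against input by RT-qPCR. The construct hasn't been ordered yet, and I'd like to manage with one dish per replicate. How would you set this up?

Order the L242F variant, and give most of your attention to the probe. In cultured human cells, the customary 0.5 mM biotin-phenol limits RNA yield. Raising it to 5 mM brings substantially more off-target RNA, whereas 5 mM biotin-aniline improves recovery without that substantial rise. Assume the same for your hamster cells.

1. Give nearly confluent cultures 5 mM biotin-aniline for 30 minutes at 37°C.
2. Add 1 mM hydrogen peroxide for 10 seconds, which in human cells yields almost as much as a minute.
3. Quench three times with 10 mM sodium ascorbate, 10 mM sodium azide and 5 mM Trolox.
4. Extract immediately with TRIzol, digest with DNase I, purify and capture on blocked streptavidin beads.

Since the species differs, add three dishes to your first run: 0.5 mM biotin-aniline, 0.5 mM biotin-phenol and no peroxide. Assay a known ER message and a nuclear RNA. Expect 5 mM biotin-aniline to recover the most ER message at a similar ER-to-nuclear ratio, and on that result use it for all your heavy-chain and light-chain replicates.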